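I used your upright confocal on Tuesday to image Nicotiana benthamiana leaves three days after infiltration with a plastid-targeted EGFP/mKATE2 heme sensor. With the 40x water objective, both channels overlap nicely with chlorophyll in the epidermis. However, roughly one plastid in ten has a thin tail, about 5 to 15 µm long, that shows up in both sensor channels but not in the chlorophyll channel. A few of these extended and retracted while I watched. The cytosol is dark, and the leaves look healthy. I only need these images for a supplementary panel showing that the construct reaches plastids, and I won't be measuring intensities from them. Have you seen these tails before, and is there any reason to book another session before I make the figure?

Those tails are almost certainly stromules, and there's no need to book another session. They are thin, stroma-filled extensions of the plastid envelope, well documented in N. benthamiana epidermis. A soluble stromal sensor moves into them freely, while the thylakoids stay in the plastid body, which is why you see both sensor channels but no chlorophyll. The length, frequency and movement you describe are all ordinary, and agroinfiltration itself can make them more common.

Together with the dark cytosol and chlorophyll overlap, they support your case that the construct reaches plastids.

For the figure, show EGFP, mKATE2, chlorophyll and a merge from a representative field, with a scale bar. Give mKATE2 and chlorophyll clearly different colours, such as magenta and blue, with EGFP in green. If you collected a z-stack, a maximum projection of a few slices will often capture a whole tail. Just state that it's a projection, and apply any brightness adjustment to the entire image.

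I'd mark one or two tails so that nobody mistakes them for mistargeting. The legend could read, "Arrowheads indicate stromules, which contain the sensor but lack chlorophyll."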